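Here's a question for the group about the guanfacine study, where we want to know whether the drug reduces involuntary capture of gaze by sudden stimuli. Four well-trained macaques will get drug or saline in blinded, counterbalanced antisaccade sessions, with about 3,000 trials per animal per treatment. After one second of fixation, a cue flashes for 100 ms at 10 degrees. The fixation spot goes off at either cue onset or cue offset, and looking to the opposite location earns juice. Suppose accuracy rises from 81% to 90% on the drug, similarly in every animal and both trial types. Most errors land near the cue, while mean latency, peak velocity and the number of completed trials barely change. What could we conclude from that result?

Accuracy rising from 81% to 90% means that errors roughly halve. Blinding and counterbalancing make practice or handling unlikely explanations, and agreement across four animals argues against one unusual monkey driving the result. Stable peak velocity and trial completion weigh against sedation or a large motivational change. Stable mean latency makes a general trade of speed for accuracy unlikely.

The harder question is what an error represents. A saccade landing near the cue could be involuntary capture, with the monkey intending to look away but losing to the visual response. It could also be a lapse in applying the rule, after which the monkey simply looks at the only location that was marked. Both produce the same endpoint. Guanfacine could plausibly improve maintenance of the task goal, reducing such errors without changing the pull of a sudden stimulus.

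The two trial types do little to separate these accounts. Fixation release differs by only 100 ms, and both require the animal to locate the cue and use it to compute a response. Neither presents an irrelevant stimulus that should simply be ignored, or a long waiting period that separates immediate glances from later choices. Similar improvement in both is therefore expected either way.

Timing should be more informative. Captured saccades should cluster shortly after cue onset, whereas rule lapses should extend into ordinary response times, though results on the timing of capture differ between labs. An overall mean dominated by correct trials could conceal either change.

I would conclude that guanfacine improves antisaccade accuracy in these monkeys without evident slowing, while reduced involuntary capture remains unproven. My one further analysis would compare the latency distributions of cue-directed errors within each animal, timed from cue onset and expressed as a fraction of all trials. A selective loss of the earliest errors would support the capture interpretation. I am confident about the performance benefit, but these summary results do not tell me which process produced it.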